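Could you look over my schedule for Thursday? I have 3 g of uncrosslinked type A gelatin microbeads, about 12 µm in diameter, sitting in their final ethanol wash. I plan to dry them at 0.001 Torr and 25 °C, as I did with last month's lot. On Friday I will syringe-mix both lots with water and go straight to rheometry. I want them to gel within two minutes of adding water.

Gelatin beads must hydrate before shear can bond them, and high vacuum slows that hydration even at 25 °C. Your schedule therefore risks a weak gel at two minutes.

Air-dry the new lot instead, thinly spread and ventilated, for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Seal it at stable mass, skipping vacuum entirely, and check that it absorbs a 20 µL droplet in about a second. Last month's lot remains usable, but give it an hour in water before mixing.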